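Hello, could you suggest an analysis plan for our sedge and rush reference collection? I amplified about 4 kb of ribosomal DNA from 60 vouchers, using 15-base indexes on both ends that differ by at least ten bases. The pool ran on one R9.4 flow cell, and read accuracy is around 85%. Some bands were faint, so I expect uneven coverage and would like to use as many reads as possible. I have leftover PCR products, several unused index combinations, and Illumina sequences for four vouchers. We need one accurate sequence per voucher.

Your most important choice is to keep index matching strict, even though it discards many reads. Ten-base spacing seems to permit four edits, but indels and spurious flanking matches let reads cross between vouchers. Polishing may not rescue the mixture, and consensus error can rise about tenfold.

1. Require both indexes within two edits, and set primer tolerance separately.
2. Filter by length and quality. Each voucher needs 30 surviving reads, and ideally 100 or more.
3. Try three edits for vouchers below 30. If they remain short, resequence your leftover products instead of trying four.
4. Cluster each voucher's reads and remove foreign groups. Other pooled plants suggest crossover, whereas fungi probably coamplified.
5. Assemble, polish, and compare with your Illumina sequences, with and without indels. Expect roughly 0.1–0.2% error.
6. Repeatedly subsample well-covered reference vouchers at several depths. If error is still dropping at your working depth, sequence more.

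The evidence for these cutoffs is narrow, so try several tolerances and stay below the one where the share of reads in unused combinations jumps.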